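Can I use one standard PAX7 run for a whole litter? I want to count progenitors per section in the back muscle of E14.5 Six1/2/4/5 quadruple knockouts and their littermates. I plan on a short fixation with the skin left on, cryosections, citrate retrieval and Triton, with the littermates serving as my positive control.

Bright littermates won't validate a blank mutant. Anecdotally, citrate misses PAX7+ cells in this genotype that cold acetone uncovers. Dissect and fix everything identically, then compare citrate, acetone (−20°C for 10 minutes, then 10 minutes of air-drying) and both on adjacent sections, with no-primary controls. Expect a large real reduction regardless, but call the cells absent only if an independent progenitor marker agrees. If either acetone condition reveals extra specific nuclei, count both genotypes with that treatment. Otherwise, stay with citrate.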